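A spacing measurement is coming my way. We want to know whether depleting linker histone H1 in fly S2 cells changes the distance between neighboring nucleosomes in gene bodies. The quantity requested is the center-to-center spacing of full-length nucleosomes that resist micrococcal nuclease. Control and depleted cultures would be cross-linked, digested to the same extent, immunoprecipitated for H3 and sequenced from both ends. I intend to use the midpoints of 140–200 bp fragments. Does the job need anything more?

That size window would mislead me if I were declaring promoters histone-free. In cross-linked S2 cells, many apparently empty promoters yield shorter, histone-associated fragments after light digestion, and the window excludes them. Here, though, I am asked about the spacing of full-length, resistant nucleosomes, which are exactly what it selects. Whatever produces the short fragments, my answer makes no claim that the gaps lack histones. I will keep the matched digests, map the 140–200 bp midpoints and compare peak-to-peak distances between the cultures as planned.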